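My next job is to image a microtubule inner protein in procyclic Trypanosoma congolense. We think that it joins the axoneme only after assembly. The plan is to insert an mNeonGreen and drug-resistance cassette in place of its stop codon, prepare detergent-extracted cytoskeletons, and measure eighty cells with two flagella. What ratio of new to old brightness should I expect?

I'd be timing a protein after altering both it and its message. If either normally imposes a delay, the labelled version could reach the right place too soon.

This cassette displaces the 3′ untranslated region (UTR), through which trypanosomatids often regulate expression, and the tag might disturb binding. So although our hypothesis predicts a ratio well below one, I could get one and wrongly abandon it. In T. brucei, C-terminal tagging disrupts the old-flagellum enrichment of two related late proteins while leaving them axonemal. The mechanism is untested, and for T. congolense this is only a suspicion.

I'll therefore add an N-terminal mNeonGreen line that keeps the native 3′ UTR, and plot each line's ratio of background-subtracted intensity per unit length against new flagellum length. Ratios near one in both would support entry during assembly. If only the N-terminal fusion favours the old flagellum, I'll suspect masked late entry and stain wild-type cells with an antibody. Until confirmed, equal brightness describes only the fusion.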